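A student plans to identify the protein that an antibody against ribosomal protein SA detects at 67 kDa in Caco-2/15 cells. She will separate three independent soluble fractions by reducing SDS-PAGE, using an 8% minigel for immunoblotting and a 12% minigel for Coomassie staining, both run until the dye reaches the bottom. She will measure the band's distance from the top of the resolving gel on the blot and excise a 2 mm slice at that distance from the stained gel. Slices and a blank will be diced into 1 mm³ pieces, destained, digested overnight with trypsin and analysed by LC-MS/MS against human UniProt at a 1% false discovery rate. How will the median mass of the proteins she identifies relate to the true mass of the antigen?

Let's follow one antigen molecule through each gel. It is unfolded, reduced and coated with SDS, then stacks and enters the resolving gel. In the 8% gel it meets fairly wide pores, and by the time the dye reaches the bottom it has travelled roughly 40 to 50% of the way. In the 12% gel the same molecule is held back much more, and gets only roughly 20 to 30% of the way. Running both dye fronts to the bottom doesn't equalise this, because the small dye is barely sieved.

Now we carry the distance from the 8% blot over to the 12% gel. On a resolving gel about 6 cm long, we cut roughly a centimetre below the antigen. To catch it in a 2 mm slice, we would need to be within about a millimetre. Swelling or shrinkage during transfer and staining might shift things by a millimetre or two, but that is too little to count on closing the gap. Our antigen stays behind in the gel, and the slice holds smaller proteins that ran ahead of it.

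Nothing downstream warns us. Those proteins digest well, pass the 1% false discovery threshold, recur in all three fractions and are absent from the blank. Some fragments of larger proteins will be listed under their full-length masses, but they are unlikely to pull the median back to 67 kDa. Worse, ordinary ribosomal protein SA runs at about 40 kDa, so we could find it and wrongly take that as confirming the band's identity.

We should therefore expect a median well below the antigen's mass, roughly 35 to 45 kDa against about 67 kDa, with the antigen probably missed. She should run both sets of lanes on one gel, blot one half, stain the other, and locate the slice using prestained markers on each half.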